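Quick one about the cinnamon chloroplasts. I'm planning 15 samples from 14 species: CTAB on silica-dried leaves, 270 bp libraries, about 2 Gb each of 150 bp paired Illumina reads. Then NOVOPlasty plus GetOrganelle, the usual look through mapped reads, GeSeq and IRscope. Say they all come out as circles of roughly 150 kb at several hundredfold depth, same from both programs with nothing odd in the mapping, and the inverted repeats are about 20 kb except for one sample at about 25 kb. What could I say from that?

Circles of roughly 150 kb with 20 kb repeats are normal for Cinnamomum, so the question is whether the outlier could be misassembled. Your inserts can't span a whole repeat, but they can span its junctions. If 5 kb of single-copy sequence had been wrongly duplicated, you'd see roughly half the expected depth there and poor read support at the false junction. Clean mapping at several hundredfold depth and two agreeing assemblers make that very unlikely.

You can report 15 complete plastomes of broadly conserved size, with a real inverted repeat expansion of about 5 kb in one sample. IRscope and the annotations will show which boundary moved and which genes are now duplicated.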